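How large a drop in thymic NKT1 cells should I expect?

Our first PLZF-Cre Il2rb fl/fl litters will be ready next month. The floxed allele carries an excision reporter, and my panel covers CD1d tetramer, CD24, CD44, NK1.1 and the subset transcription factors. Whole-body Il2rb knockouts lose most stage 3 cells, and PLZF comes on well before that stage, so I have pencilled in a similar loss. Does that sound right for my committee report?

I would pencil in roughly control-level numbers, stages and subsets. In this cross, excision is rare at stage 0, builds through stages 1 to 3, and never reaches every cell. Even deleted cells keep some surface CD122 and mature normally. The onset of PLZF is therefore a poor guide to when the receptor is gone.

That expectation rests on one driver and one floxed allele, so check yours. Add CD122 to the panel, and at every stage record the reporter-positive fraction and this intensity ratio: (deleted − background) / (stage-matched control − background). A germline-like defect is a reasonable forecast only if most cells lose CD122 before they require it.

Expect lower Bcl-2 in deleted cells, but don't translate that into cell loss, since Bcl-xL may sustain them. STAT5 phosphorylation after IL-15 stimulation would test whether they still signal.

Run germline knockouts alongside at four to six weeks to limit confounding by autoimmunity, and confirm that their conventional thymocytes develop normally. If your conditionals look normal, tell the committee that the cells tolerate a late, partial reduction in CD122.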